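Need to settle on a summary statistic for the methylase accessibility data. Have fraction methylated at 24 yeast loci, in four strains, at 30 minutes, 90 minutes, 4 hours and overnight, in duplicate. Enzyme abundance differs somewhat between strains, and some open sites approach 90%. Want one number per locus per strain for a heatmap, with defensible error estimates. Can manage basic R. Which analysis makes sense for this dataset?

I'd fit a methylation rate for each locus and plot its log2 ratio to open reference loci in the same strain. Rates use the whole time course and handle saturation, while the ratio corrects for enzyme abundance, provided your references stay open in every strain.

- Fit each replicate separately with nls(f ~ A*(1-exp(-k*t)), data=d, start=list(k=0.5)), with t in hours. Subtract any no-enzyme background first.
- Fix A at the plateau of your open sites, probably about 0.9, because slow loci cannot define their own.
- Within each replicate, subtract the mean log2(k) of three or four references, then average the duplicates. Without trusted references, use the median locus, although this hides global changes.
- Duplicates give unstable errors, so pool variance across loci with limma's lmFit and eBayes, and report 95% intervals. This assumes independent cultures.

Plot the fits before making the heatmap, and refit without the overnight point, when enzyme decay or continued growth may distort things. Silenced loci may also leak during long exposure in living cells, understating their protection. That isn't certain for a methylase, so compare the fits, and use only the first 4 hours for all loci if they disagree. Sites already saturated at 30 minutes give only a lower bound and make poor references, so add 5 and 15 minute samples next time.

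If loci clearly level off at different heights, fit A too and plot the initial rate, A*k. If the curves fit poorly altogether, use area under the curve to 4 hours, which ranks loci well but corrects less cleanly for enzyme abundance.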